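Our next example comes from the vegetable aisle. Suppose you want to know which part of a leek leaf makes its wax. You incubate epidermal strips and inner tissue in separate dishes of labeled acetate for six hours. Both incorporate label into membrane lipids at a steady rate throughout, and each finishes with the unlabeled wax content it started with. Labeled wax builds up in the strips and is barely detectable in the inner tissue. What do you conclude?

Before calling any isolated tissue inactive, ask whether it could have kept working and held on to its product. Sometimes it cannot. Put lupin epidermis in medium and nearly all its alkaloids vanish within hours, so a major producer seems to make nothing. When that happens, you feed the whole leaf through the petiole and take it apart only at harvest.

Now look at what I told you about the leek. Neither preparation lost its existing wax, so we have no sign of product disappearing. The inner tissue also kept making membrane lipids, which tells us that it was alive and receiving acetate. Its weak wax signal means what it appears to mean.

So do the ordinary calculation. Normalize labeled wax to your internal standard and tissue mass, divide by six hours and compare across replicate leaves. Could the strips have imported their labeled wax? No, because the other tissue was in another dish. You can conclude that the epidermis is the main wax producer under these conditions.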